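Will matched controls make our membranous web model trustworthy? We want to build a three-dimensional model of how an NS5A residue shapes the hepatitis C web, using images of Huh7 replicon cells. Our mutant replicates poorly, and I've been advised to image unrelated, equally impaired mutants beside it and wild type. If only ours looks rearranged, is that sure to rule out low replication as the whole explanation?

Yes, provided replication and protein levels match when you image. Wild type alone cannot show that, and plasmids can give NS5A clustering that replicons don't. The comparison won't reveal the mechanism, and your mutant may not stand apart, since labs see differing patterns. Test yours against two controls with RNA replication defects from other regions, scoring similarly stained cells blind in independent repeats. Do this before reconstruction, or you may model the effects of general weakness. Attribute to your residue only those web changes that both controls lack.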